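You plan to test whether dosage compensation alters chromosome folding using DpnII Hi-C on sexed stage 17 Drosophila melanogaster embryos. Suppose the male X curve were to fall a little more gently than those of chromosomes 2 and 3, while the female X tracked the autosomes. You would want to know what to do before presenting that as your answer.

**What it means.** Expect this pattern, with a slope about 0.1 less negative over roughly 50–400 kb. Low coverage does not produce it, but surviving a coverage control does not make it an effect of compensation. The male X also lacks a homolog to pair with, which is a likely contributor.

**How to examine it.** Downsample raw reads to equal coverage. Balance chromosomes individually in 25 kb bins, dropping the first two diagonals. Find the median signal P at each distance s and fit log P = a + b log s from 50 to 375 kb. Most importantly, fit active and inactive chromatin separately, comparing each with the same state on the autosomes and female X.

**What to avoid.** Do not subtract a simulated unpairing shift. Compensation could explain much or all of the difference, and you might remove its effect.

**What to do next.** If only active regions shift beyond replicate variation, follow up activity. If inactive regions shift too, present both candidate causes and plan an experiment that alters pairing or compensation alone.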